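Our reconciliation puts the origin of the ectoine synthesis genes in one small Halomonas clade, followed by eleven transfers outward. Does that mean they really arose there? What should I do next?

Probably not. Ectoine synthesis is widespread in bacteria and nearly universal in Halomonas, so inheritance from a common ancestor is much more plausible. Reconciliation can only place an origin among the genomes you supplied, and a small source clade with many outward transfers is a typical sign of a misrooted or poorly resolved gene tree.

I'd work through these in order:

1. Check the root. If parsimony reconciliation chose it, many transfers can pull it toward the tips, even with a higher transfer cost. Reroot by minimal ancestor deviation (MAD), which uses branch lengths, and reconcile with that root fixed, even if it scores slightly worse. Also add ectABC homologues from other Halomonadaceae and more distant Gammaproteobacteria, rebuild, and see whether that clade still branches first. Be especially suspicious if it sits on a long branch, which can mislead MAD too.
2. Account for weak branches. Run ALE or AleRax on bootstrap trees, and concatenate ectA, ectB and ectC if their trees are compatible, since ectA and ectC are short.
3. Vary the costs. If you used parsimony, raise the transfer cost from the usual 3 to 4 and then 6, and inspect tied solutions. Cheap transfers can displace a history of inheritance and loss.
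4. Check the genomes. Search for apparently missing genes with tblastn, separate out stand-alone ectC homologues, and compare flanking genes. A shared chromosomal position strongly favours inheritance.

If the pattern survives, that clade may have donated a version that replaced existing copies, which still wouldn't mean the pathway arose there.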